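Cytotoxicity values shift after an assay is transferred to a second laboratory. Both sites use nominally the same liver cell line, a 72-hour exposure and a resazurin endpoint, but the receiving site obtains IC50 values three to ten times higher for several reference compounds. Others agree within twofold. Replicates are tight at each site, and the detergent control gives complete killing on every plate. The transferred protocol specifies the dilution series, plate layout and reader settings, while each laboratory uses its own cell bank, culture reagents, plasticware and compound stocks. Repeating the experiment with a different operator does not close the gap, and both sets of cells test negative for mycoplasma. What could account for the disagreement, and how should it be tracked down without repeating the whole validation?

My best bet is a difference in free compound concentration, most likely from serum. A selective, reproducible shift fits this, and detergent killing only confirms the assay floor.

- Serum percentage, lot or added albumin changes protein binding. Suspect this if the discordant compounds are lipophilic or highly bound, and standardize the medium and serum lot.
- Stocks may be degraded, precipitated or at the wrong concentration, and plastics can adsorb compounds. Share fresh stocks and match dilution plates and solvents.
- Cell banks can differ in metabolism, efflux or growth rate. Suspect this if the shifted compounds need bioactivation or target dividing cells, and share one authenticated bank with a fixed seeding density and passage window.

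If the shifted compounds are mitochondrial toxicants, also ask whether the originating site uses galactose in place of glucose. Hepatoma cells given glucose can survive mitochondrial injury on glycolysis, which raises IC50 values.

Ship cells, complete medium, stocks and plates from the originating site. At the receiving site, run full curves for two discordant compounds and one concordant compound with all local materials, all originating materials, and each component swapped singly. Start with medium and stocks while the cells recover.

If the complete originating set fails to restore potency, compare final confluence and resazurin incubation time, since a saturated signal hides partial toxicity, then measure compound in the medium by LC-MS. Once you find the cause, specify it in the protocol and bridge with three independent runs of the reference set against a preset limit, such as twofold agreement.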